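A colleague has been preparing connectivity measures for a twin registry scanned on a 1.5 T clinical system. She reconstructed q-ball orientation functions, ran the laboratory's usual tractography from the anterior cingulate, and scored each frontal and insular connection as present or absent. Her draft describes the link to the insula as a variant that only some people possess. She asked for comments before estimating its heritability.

The absences may belong to the tracking. This link crosses powerful anterior–posterior tracts that can swamp its orientation signal and deflect streamlines. She should check for that dominance in the deep frontal white matter. If it is there, she should align the scans, find each voxel's across-subject standard deviation in every direction, and divide the corresponding amplitudes by it in that region alone. Consistent minor orientations then count for more when she repeats the same tracking. The fix is unproven for her protocol, as for multi-tissue deconvolution, so she should confirm tracer-like trajectories and present both scorings.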